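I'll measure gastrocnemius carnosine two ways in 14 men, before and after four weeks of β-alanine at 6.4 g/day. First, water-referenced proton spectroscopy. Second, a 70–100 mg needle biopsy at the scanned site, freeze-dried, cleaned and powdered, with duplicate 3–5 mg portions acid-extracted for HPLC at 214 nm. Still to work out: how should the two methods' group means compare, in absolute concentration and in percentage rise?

The comparison begins with the denominators. Water-referenced spectroscopy usually reports carnosine per litre or kilogram of wet muscle, or per litre of tissue water, whereas HPLC of freeze-dried powder reports it per kilogram of dry muscle. Muscle is about three quarters water, so the same carnosine content gives a dry-weight figure roughly 4 to 4.3 times the wet-weight one, or a little over three times the figure per litre of water.

A small biopsy could misrepresent the scanned volume because fast fibres contain up to about twice as much carnosine as slow fibres. A ten-point departure in fibre proportions would shift one sample by roughly 7%. However, 70–100 mg contains hundreds of fibres or more, and cleaning and powdering make the small portions representative of that piece. Even 10–15% sampling scatter falls to roughly 3–4% in a mean of 14 men. Obscuring the expected rise would require a consistent bias of tens of percent between visits, which is implausible at a matched site.

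Spectroscopy has its own uncertainty, since the carnosine peaks are small and depend on relaxation corrections and assumed water content. These can leave an absolute offset, but a constant scaling error cancels from percentage change. Four weeks of β-alanine should alter muscle water far less than it alters carnosine.

The HPLC means should therefore be about four times the wet-tissue spectroscopy means as reported, and broadly similar after conversion, ideally using biopsy weights before and after drying. Both methods should show a similar percentage rise, roughly 40–60%. As an illustration, spectroscopy might rise from 6 to 9 mmol/kg wet muscle while HPLC rises from 25 to 38 mmol/kg dry muscle. Individual changes will agree considerably less well than the group means.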